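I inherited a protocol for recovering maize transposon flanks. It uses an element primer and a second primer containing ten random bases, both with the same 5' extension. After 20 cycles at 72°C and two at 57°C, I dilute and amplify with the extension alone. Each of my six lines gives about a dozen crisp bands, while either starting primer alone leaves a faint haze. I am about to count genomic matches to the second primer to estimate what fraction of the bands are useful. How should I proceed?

A quick site count would wrongly condemn most of your bands as products with the random primer at both ends. It treats every possible site as used, although ten random positions split that primer into about a million scarce variants.

Include the priming probability, p. Junction yield is roughly T × L × p, for T element ends and L linear cycles. Background is roughly N × p², for N amplifiable site pairs, because it requires two events. Even if N is a hundred times T × L, junctions win when p is well below 1%. Amplifying with the shared extension approximately preserves that balance. This explanation is inferred, and p has not been measured, so rely on your controls. They behave as they should.

Proceed on the expectation that your bands are junctions. Excise several, clone them and look for element sequence continuing past the primer into new DNA. You have no present need for nesting. Above all, keep the 57°C stage at two cycles, and shorten it if a future random-primer control develops bands.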